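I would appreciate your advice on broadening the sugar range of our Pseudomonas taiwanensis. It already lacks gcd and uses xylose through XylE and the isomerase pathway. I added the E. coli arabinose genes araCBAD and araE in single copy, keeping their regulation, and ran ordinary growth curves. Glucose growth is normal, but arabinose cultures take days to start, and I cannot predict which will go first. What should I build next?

The usual move is to increase uptake or expression, but that assumes something is lacking. Erratic lags often reflect selection against a harmful part. In your background, araE hurts arabinose growth even in single copy under native regulation, and araCBAD suffices. Build that smaller cassette in the unevolved parent. Reports from other labs are mixed, so compare independent clones of both versions for up to a week. Also retest and sequence isolates from separate late cultures. Repeated araE disruptions, together with a rebuild matching those isolates in lag and rate, would confirm the explanation.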